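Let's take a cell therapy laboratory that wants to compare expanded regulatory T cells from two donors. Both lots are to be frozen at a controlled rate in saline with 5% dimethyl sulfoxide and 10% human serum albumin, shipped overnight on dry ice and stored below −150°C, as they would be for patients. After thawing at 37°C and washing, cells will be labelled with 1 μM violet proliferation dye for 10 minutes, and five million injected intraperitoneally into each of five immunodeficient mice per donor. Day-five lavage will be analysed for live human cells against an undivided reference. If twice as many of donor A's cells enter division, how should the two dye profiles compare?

The violet dye binds cellular proteins and is roughly halved at each division, so the profile records how many times each recovered cell has divided. One concern is that freezing and shipping could damage the lots unequally. However, controlled freezing in this medium is conventional, and a night on dry ice keeps the cells frozen. Labelling follows thawing and washing, so the dye escapes the freeze and the albumin that would compete for it. Dead cells are excluded at analysis, and brief labelling at 1 μM is mild. Handling is therefore unlikely to erase a twofold difference.

A second concern is that regulatory T cells make little interleukin-2, and these mice offer limited support, so recovery and division may be modest. That could reduce the number of events, but five million cells per mouse should leave enough to analyse, and entry into division is given. Selective death or departure from the peritoneum would have to differ substantially between donors to reverse the comparison, and nothing here suggests that.

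The arithmetic matters more, because dividing cells multiply their own representation. As an illustration, if 20% of A's cells and 10% of B's each divide three times, 100 starting cells yield 160 divided and 80 undivided cells for A, against 80 and 90 for B. The dye-diluted fractions are then about 67% and 47%.

Donor A should therefore show a smaller undivided peak, aligned with the reference, and a larger share of cells in the successively dimmer peaks. The peak positions need not differ, since more cells entering division does not imply more divisions per responding cell. The diluted percentage will generally be less than twice B's. Dividing each generation's count by two raised to its generation number recovers the precursor frequencies, which should differ about twofold if survival and recovery are comparable.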